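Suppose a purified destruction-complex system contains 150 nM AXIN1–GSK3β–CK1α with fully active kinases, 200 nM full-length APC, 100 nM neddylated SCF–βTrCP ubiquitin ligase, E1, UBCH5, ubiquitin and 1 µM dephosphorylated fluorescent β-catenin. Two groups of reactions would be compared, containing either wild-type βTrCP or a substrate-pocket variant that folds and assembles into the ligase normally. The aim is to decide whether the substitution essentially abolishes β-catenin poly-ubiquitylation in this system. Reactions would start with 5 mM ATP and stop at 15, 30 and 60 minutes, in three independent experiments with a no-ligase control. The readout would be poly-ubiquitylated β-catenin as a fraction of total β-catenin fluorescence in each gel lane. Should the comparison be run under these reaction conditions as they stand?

The measured quantity is the share of fluorescent β-catenin that migrates as a high-molecular-weight ladder or smear. Because the label is on the substrate, free ubiquitin chains and ubiquitylated ligase, AXIN1 or APC do not contribute. Phosphorylation gives too small a shift to mimic several ubiquitins, and the no-ligase control accounts for aggregates and ligase-independent modification.

A false absence of signal could arise if the wild-type reaction failed. The substrate starts dephosphorylated, whereas βTrCP recognizes a phosphorylated degron. However, active CK1α and GSK3β are present with both scaffolds to generate that degron once ATP is added. Processing all the substrate requires only about seven turnovers per kinase complex and ten per ligase, so substantial product is expected within an hour. The ligase is already neddylated, and UBCH5 can both initiate and extend chains. Even four phosphates and twenty ubiquitins per substrate would consume only about 24 µM ATP, leaving ample room within 5 mM for side reactions.

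The wild-type reaction might plateau before 15 minutes, making a weakened variant look closer to normal. That would compromise a precise rate ratio, but the question is whether activity is essentially abolished. A variant that accumulates substantial product has not met that description, whereas one that stays near the no-ligase level for 60 minutes has.

Finally, the variant might retain activity through residual pocket binding or through contacts between the ligase and the scaffolds. Either would be real poly-ubiquitylation in this system and therefore a valid answer. Loss of activity through misfolding or failed ligase assembly is excluded by the stated properties of the variant.

The design can therefore distinguish near-complete loss from retained activity, and the comparison should be run under the conditions as they stand.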